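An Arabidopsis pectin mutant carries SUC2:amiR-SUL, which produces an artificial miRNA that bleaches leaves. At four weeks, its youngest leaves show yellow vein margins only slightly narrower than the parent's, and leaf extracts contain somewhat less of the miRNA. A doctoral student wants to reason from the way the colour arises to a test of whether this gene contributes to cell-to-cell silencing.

The source cells adjoin sieve elements. RNA can thus enter through primary plasmodesmata, ride the phloem and bleach young leaves despite defective secondary plasmodesmata.

A sensitive test must remove that shortcut. Epidermis and mesophyll are separate lineages linked by secondary channels, so express the miRNA from epidermal ATML1. Poor transfer should partly regreen the blade, ideally leaving the epidermis silenced.

Roughly, mesophyll level equals epidermal level multiplied by transfer efficiency. Both factors can fall together, so low abundance settles nothing. Calculate mesophyll/epidermis instead, and suspect impaired movement if the parent's ratio is higher.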